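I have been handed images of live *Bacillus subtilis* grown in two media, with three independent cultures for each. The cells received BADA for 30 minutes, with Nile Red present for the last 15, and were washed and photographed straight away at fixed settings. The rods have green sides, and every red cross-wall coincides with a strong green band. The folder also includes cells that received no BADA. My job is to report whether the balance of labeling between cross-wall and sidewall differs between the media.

The natural measurement is a septum-to-sidewall intensity ratio. That only makes sense if the probe gets incorporated at septa, and I know of a case where it essentially does not. In live *Deinococcus radiodurans*, a BADA pulse of this length labels the outer wall and leaves growing septa dark. A low ratio there would say nothing reliable about septal growth.

These cells are *Bacillus*, and the images already hold the check I would want for any new species. Every septum visible by its membrane is also green. Septal labeling works here, so I will measure the ratio as usual.

1. I will hide the medium names and select cells that are in focus and have no saturated pixels.
2. Using the red channel, I will pick cells with a complete septum that has not begun to split, so that I compare similar stages.
3. In the raw green channel, I will take the mean intensity along the middle of each septum and along the sidewall, using one line width and avoiding poles and junctions.
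4. I will estimate background from the cells without BADA and calculate R = (septum − background) / (sidewall − background) for each cell.
5. I will measure a few dozen cells per culture and take each culture's median R.
6. I will plot all six medians and report the difference between media with its uncertainty, treating cultures as the replicates.

In the write-up, I should call R a labeling ratio. A septum holds two closely spaced wall layers, and the dye can report remodeling as well as new synthesis, so twice the brightness need not mean twice the building rate. The request is about where the label ends up, and the existing images answer that.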